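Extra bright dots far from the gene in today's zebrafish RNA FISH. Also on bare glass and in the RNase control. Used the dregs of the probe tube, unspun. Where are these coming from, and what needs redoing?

Those are almost certainly probe aggregates from the bottom of the unspun tube. Dots on bare glass that also survive RNase aren't transcripts.

Use a fresh aliquot, spin it at top speed for 5 to 10 minutes, and pipette from the top into warm, well mixed hybridization buffer. Run a no-probe control alongside, and if that has dots too, replace or filter the buffers.

You only need to repeat the staining, on spare fixed samples, if you're counting transcripts or the dots overlap your signal. An extra stringent wash is worth trying, though clumps often stay put. Today's images are still usable for the expression pattern or clearly identified transcription sites, provided those vanish with RNase and you apply one size and brightness exclusion rule to every sample.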